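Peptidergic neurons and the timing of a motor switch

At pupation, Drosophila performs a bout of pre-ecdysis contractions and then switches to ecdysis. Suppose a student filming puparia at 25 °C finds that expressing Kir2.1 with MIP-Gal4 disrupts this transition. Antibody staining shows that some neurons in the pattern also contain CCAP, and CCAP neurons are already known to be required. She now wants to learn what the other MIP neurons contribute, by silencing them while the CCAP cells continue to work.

CCAP-Gal80 looks like the natural tool, but she should start with Pburs-Gal80 or Burs-Gal80. A cell is protected only if it makes enough Gal80 for the Gal4 it contains, and a promoter's name cannot guarantee that balance. CCAP-Gal80 leaves some MIP-Gal4 activity in abdominal neuromeres 1–4, in the very neurons that start ecdysis. Those neurons also express both bursicon subunits, and either bursicon line suppresses the driver there.

1. Tabulate markers by segment and decide which cells govern the readout. The critical cells in neuromeres 1–4 express CCAP, MIP, allatostatin CC, Burs and Pburs.

2. Consider Gal80 lines for every marker, favoring those known to suppress the driver in use. Here, combine MIP-Gal4 and UAS-Kir2.1 with a bursicon line. Pburs has the more restricted pattern.

3. Identify what is left uncovered. The CCAP/MIP cells in neuromeres 8–9 are mapped as lacking bursicon and should stay silenced. Adding CCAP-Gal80 as well might protect them, but that pairing is untested and needs validation.

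4. Cross each candidate to MIP-Gal4 with UAS-mCD8-GFP, and stain for GFP and CCAP at pupal ecdysis. Inspect all relevant segments. Spared cells should contain peptide without GFP, and target cells should keep GFP. A test against CCAP-Gal4 cannot substitute for this.

5. Time the interval between pre-ecdysis onset and ecdysis onset with each Gal80, with none, and in parental controls. About nine minutes is normal. Read differences beside the staining, since either leakage or coverage can produce them.

Silencing the critical cells delays the switch beyond an hour or prevents it, so a leak could conceal an acceleration, although that bias is unmeasured. Leaky animals can still switch, even early, and CCAP-Gal80 may be adequate if the cells merely need to function.

The ranking rests on qualitative larval staining and may change with the driver or insertion, which makes step 4 essential.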